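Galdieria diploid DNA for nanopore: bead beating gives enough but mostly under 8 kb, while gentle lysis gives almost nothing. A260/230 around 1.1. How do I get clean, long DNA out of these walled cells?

I'd grind the cells in liquid nitrogen, extract with CTAB and then size select. Frozen grinding cracks the wall with much less shearing than beads.

1. Harvest 0.5 to 1 g of exponential cells and wash twice in neutral buffer, because residual acid damages DNA.
2. Grind for several minutes, keeping everything frozen, and check breakage under the microscope.
3. Incubate for an hour at 55 °C in 10 mL of 2% CTAB, 1.4 M NaCl, 100 mM Tris pH 8, 20 mM EDTA and 1% PVP, with 0.2 mg/mL proteinase K.
4. Extract twice with chloroform:isoamyl alcohol (24:1), treating with RNase A in between. Mix by inversion and use wide-bore tips.
5. Precipitate with 0.7 volumes of isopropanol, spool if possible, wash twice with 70% ethanol, and dissolve overnight in 10 mM Tris.
6. Remove short fragments with a Short Read Eliminator kit, allowing for losing about half the DNA.

Your low A260/230 probably reflects polysaccharide or salt carryover. Aim for about 2.0, with Qubit and NanoDrop roughly agreeing. If it stays low, use a Qiagen Genomic-tip before size selection.

If grinding yields too little, try 10 to 20 second bead pulses on a larger pellet and size select. A wall-less haploid, if available, lyses easily in detergent, but gives you only one haplotype.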